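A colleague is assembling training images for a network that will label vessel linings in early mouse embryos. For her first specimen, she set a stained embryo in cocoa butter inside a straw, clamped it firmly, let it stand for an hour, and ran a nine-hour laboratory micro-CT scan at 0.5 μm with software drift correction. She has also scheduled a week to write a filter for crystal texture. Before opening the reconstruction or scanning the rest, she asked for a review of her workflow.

Add several layers of reflective Mylar around each straw before collecting any more training data. A specimen held near the source for nine hours receives radiant heat, which can soften edges, collapse thin membranes, and weaken the signal from a lining one cell thick. Her settling hour does nothing about heat arriving later, and software alignment cannot repair deformed vessels. The network could learn that damage as normal anatomy.

The film reflects heat and absorbs few X-rays. She should fit it snugly over the embryo, tape it beyond the imaged region, and make sure it clears the source at every angle. After settling, projections from one angle taken minutes apart should match. If they differ, she can add film or distance.

The size of the gain is not established, so she should try a spare embryo shielded and then unshielded. Rescanning her first specimen would be a poor test, as any damage may remain.

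The texture filter can be shelved. Crystalline cocoa butter appears even at 0.5 μm, so she can draft labels by intensity and verify them against histology.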